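Glance at a plasmid labelled "requires T7 polymerase" and you might declare it silent in bacteria without that enzyme. Yet a high-copy version can make more of a protein than the cell's own gene does, possibly because the resident polymerase copies it too.

"Inactive p53" can mislead in the same way. Mouse cells immortalised with large T protein are supposed to have this damage alarm muffled. Under heavy, prolonged DNA damage they can still switch on its targets and stop dividing, probably because enough p53 escapes.

Each label rounds a reduced activity down to nothing, a habit that reaches well beyond genetics.

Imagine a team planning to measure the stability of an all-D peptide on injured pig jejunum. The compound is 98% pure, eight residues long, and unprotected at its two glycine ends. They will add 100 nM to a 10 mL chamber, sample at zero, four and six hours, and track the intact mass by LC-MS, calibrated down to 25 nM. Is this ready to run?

Such sparse sampling makes sense only if breakdown is all but off. "All-D", meaning built from mirror-image amino acids, is this team's reassuring label, and gut enzymes supply the leftover activity. Where the plasmid has many copies and the alarm a strong signal, the enzymes have time. Both later samples could fall below the calibrated range, yielding no half-life.

Glycine is its own mirror image, and can be snipped from a free end whatever the handedness of its neighbour. Such a peptide may last only twice as long as the natural form, perhaps 80 minutes per halving. Experience differs between labs, so the team should first run a pilot, sampling at 0, 20, 40, 80 and 160 minutes and calibrating down to 1 nM. They should also track fragments shortened at either or both ends, because the commonest product can change with the substitution.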